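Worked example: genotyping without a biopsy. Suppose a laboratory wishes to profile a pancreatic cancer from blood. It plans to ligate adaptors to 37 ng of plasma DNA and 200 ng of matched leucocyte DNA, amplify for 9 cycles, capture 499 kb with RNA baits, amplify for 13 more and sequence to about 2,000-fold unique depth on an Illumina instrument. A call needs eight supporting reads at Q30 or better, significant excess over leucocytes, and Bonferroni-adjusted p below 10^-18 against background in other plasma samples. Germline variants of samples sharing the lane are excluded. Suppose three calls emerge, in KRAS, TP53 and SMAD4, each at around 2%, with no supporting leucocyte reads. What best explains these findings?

Consider a DNA fragment released by a dying cell. It circulates briefly, partly protected by a nucleosome, then waits in the collection tube. Leucocyte lysis during that wait would dilute it with normal DNA without changing its sequence. During extraction and capture it may suffer oxidation or deamination, and during 22 PCR cycles it may be miscopied. Across half a million positions, some such errors are certain.

To explain a call, however, the same error must appear in about 40 of 2,000 unique molecules. The input holds roughly 11,000 haploid genomes, so that depth is plausible, and even a first-cycle error affects only one starting molecule. Background of roughly 0.1% or less would give about two reads or fewer. Recurrently error-prone sites would also appear in the other plasmas and fail the stringent background test. Nor would artefacts be expected to select three principal pancreatic cancer drivers.

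Alternatively, the fragment could have come from a blood cell clone, particularly for TP53. A clone supplying 2% of plasma alleles should, however, be readily visible in deeply sequenced leucocytes, which show no supporting reads. That absence also excludes inherited variants, while the lane filter removes stray germline reads from neighbouring samples.

The best explanation is circulating tumour DNA carrying real somatic KRAS, TP53 and SMAD4 mutations from the pancreatic cancer. Their similar frequencies fit a shared clone contributing roughly 4% of plasma DNA if the mutations are heterozygous and the loci diploid, or somewhat less with allele loss.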